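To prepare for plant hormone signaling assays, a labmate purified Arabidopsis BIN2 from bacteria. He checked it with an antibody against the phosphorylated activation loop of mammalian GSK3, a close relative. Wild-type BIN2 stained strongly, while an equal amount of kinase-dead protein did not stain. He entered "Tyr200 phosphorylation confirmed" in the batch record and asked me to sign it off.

I would sign "tyrosine autophosphorylation detected, residue unassigned," with the antibody named. Dead BIN2 lacks every self-added phosphate, so binding to some other phosphotyrosine would produce exactly this blot.

A conserved epitope offers no guarantee. The phospho-HIPK2 (Tyr361) antibody, borrowed on similar grounds to report DYRK1A Tyr321, also binds bacterial DYRK1A-Y321F, which lacks that tyrosine. Whether the GSK3 reagent strays on BIN2 has to be tested.

He should produce BIN2-Y200F in parallel with his two constructs, then probe the set for the GSK3 phospho-epitope, general phosphotyrosine and total BIN2. Where total protein is clearly measurable, he should subtract the kinase-dead background from each phospho-signal and divide by the total.

A surviving Y200F band means the antibody is not site-specific. Its difference from wild type cannot measure occupancy, because activity may differ as well. A missing band supports Tyr200 only if the mutant still phosphorylates itself elsewhere. Otherwise, naming the residue calls for tandem mass spectrometry. Meanwhile, he does have evidence that his kinase folded into an active form.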